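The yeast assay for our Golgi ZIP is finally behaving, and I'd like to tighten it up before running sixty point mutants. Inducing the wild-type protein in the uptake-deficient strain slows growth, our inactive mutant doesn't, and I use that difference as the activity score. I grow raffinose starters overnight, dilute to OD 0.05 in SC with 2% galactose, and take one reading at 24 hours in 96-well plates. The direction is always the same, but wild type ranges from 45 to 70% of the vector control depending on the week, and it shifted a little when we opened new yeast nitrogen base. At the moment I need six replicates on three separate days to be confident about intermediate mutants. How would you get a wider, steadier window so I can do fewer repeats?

I'd switch from the 24-hour reading to growth rates, and fix the metal content of the medium. A single endpoint mixes lag, rate and saturation, and wild type catches up once the vector control plateaus.

1. Read every 15 minutes for 36 to 48 hours at 30 °C with shaking, and fit rates over a fixed OD range after induction takes effect. If reader time is limited, use one pilot curve to choose three or four readings before the control saturates.
2. Standardize the starters. Dilute overnights into fresh raffinose for two doublings and induce from OD 0.3 to 0.6, since starter age changes the galactose lag.
3. Allow more generations by starting at OD 0.005 to 0.01. A strain growing at 80% of the control rate reaches 57% of its density after four control doublings, but 38% after seven.
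4. Reserve one lot of zinc-free nitrogen base and add zinc yourself. The lot effect could well be trace metals, to which this strain is sensitive. Use one batch of filter-sterilized galactose too.
5. Run one optimization plate with vector, wild type, inactive and an intermediate mutant at about 2, 10, 50 and 200 µM zinc, plus 1 and 3 mM. Even in this strain, the slowdown may come from excess cytosolic zinc, so high zinc could widen the window. That may not hold for your ZIP, so also try your usual medium with the cell-permeable chelator TPEN (20 µM, less if the vector control struggles). Faster growth of wild type itself would support it. Choose the zinc level with the best separation relative to scatter, aiming for a Z′ above 0.5, while keeping wild type growing measurably so that intermediates still resolve.
6. Put six wild-type and six inactive wells on every plate, and score each mutant as (inactive rate minus mutant rate) divided by (inactive rate minus wild-type rate). This cancels much of the weekly drift. Fill edge wells with medium and vary sample positions.

If you're using a 2-micron plasmid, CEN or integration should reduce scatter, though lower expression may narrow the window, so test that before recloning sixty mutants.

Three independent transformants on two days should then be enough, which you can confirm with your known intermediates. Check expression and Golgi localization for low scorers, because an unstable or mislocalized protein also looks inactive.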